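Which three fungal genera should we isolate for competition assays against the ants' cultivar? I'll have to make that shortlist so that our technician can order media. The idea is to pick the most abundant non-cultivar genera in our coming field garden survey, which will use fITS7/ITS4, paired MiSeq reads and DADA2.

My shortlist can only include fungi whose reads reach the table. Garden Trichoderma and Meyerozyma reads go bad partway through, and default filtering and merging can wipe them out, so I could overlook the very best candidates. I'll apply Trimmomatic's paired-end SLIDINGWINDOW:5:20 to all the raw files, and only then remove primers, filter, denoise and merge. That keeps roughly 80% of Trichoderma pairs where I'd otherwise keep almost nothing. The media order waits until I have ranked the genera from trimmed reads.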